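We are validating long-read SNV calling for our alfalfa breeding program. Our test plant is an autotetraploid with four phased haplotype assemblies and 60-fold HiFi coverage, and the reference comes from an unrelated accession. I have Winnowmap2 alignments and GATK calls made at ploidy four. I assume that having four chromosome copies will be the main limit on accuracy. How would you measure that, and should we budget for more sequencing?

A read has no correct placement when its source sequence is missing from the reference. It often aligns confidently to a similar repeat anyway, including inside regions you trust. This can cost more accuracy than tetraploidy, and added coverage only strengthens the false calls.

1. Derive truth variants by aligning each haplotype with minimap2, using asm20 for high divergence. Score only where all four align one-to-one.
2. Add a minimap2 read alignment. Expect it to beat Winnowmap2 on F1, which is 2PR/(P+R) for precision P and recall R, despite their parity in humans. Check this yourself, since support is limited and minimap2-built truth may flatter minimap2.
3. Score allele detection separately from dosage. Correct alleles with wrong copy counts reflect dosage uncertainty, whereas high recall with bunched false SNVs suggests misplacement.
4. Simulate reads from the haplotypes at 10-fold and 30-fold. Rerun with and without a filter retaining reads that originate more than half within one-to-one regions.

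If filtering restores precision and stops it falling with depth, benchmark a closer reference before buying more sequence.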